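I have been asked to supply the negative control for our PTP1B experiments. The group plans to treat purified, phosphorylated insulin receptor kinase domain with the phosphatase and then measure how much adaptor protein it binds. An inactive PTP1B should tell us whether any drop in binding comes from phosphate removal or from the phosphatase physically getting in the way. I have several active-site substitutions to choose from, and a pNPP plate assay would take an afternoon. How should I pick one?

I must put each candidate on the phosphorylated receptor domain and see that the phosphate stays there while wild type takes it off. A blank pNPP well is not enough. The bacterial enzyme Php1 shows why: its H64A mutant does nothing to pNPP or even a phosphopeptide, but dephosphorylates its partner kinase in vitro. PTP1B belongs to another family, and I will test its natural substrate by default. If my control quietly removed phosphate, adaptor binding could fall and we would wrongly blame obstruction.

To set this up, I will purify the candidates and wild type together, and clear ATP from the receptor preparation so that it cannot rephosphorylate itself. Each 50 µl reaction will get 5 µg of phosphatase and 5 µg of receptor domain for two hours at 37°C.

The buffer for Php1 is 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2. PTP1B needs no metal, so I will keep the salt and DTT, leave out manganese and buffer near neutral pH. Wild type goes first, because in unsuitable conditions every candidate would look dead.

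Once that works, I will run the candidates with a wild-type tube and a tube lacking enzyme. I will blot for phosphotyrosine and total receptor domain, take the ratio in each lane, and express it as a fraction of the ratio without enzyme. A value close to one means that the phosphate is still there.

With this much enzyme, even a slow mutant may finish the job, so I could only rank speeds by diluting the enzyme and taking time points. For choosing a control, pass or fail is all I need.

Any candidate that removes phosphate is out. If they all do, I will make other substitutions and repeat the test. If one stays near one, that is the protein I will hand over, paired with wild type.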